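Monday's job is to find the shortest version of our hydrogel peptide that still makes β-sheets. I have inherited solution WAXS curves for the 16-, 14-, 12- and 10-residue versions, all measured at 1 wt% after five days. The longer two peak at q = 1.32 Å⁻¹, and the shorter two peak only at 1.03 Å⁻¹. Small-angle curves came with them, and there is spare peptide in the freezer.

The customary move is to score each length by its strand reflection, but that confuses a missing reflection with missing sheets. Using d = 2π/q, I get 4.8 Å and 6.1 Å, so I would put the cutoff at 14 residues, possibly far too high. Obliquely packed strands could stay 4.8 Å apart without reflecting there, and 6.1 Å could be sheet stacking despite lying below 8–12 Å.

Infrared must therefore set the cutoff. I will remove trifluoroacetate and prepare all four in D₂O at 1 wt%, with the same acidity, counterion and five-day aging as the X-ray samples. A strong, narrow band near 1620 cm⁻¹ supports sheets, even alongside disorder near 1650 cm⁻¹. I will also seek fibrils by cryo-electron microscopy and fit elliptical cylinders to the small-angle curves. Larger areas, πab for semiaxes a and b, would support altered packing.

If the short peptides show the band and fibrils, I will call them differently packed β-sheets. The stacking assignment rests on analogy, so it stays tentative until we diffract aligned samples.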